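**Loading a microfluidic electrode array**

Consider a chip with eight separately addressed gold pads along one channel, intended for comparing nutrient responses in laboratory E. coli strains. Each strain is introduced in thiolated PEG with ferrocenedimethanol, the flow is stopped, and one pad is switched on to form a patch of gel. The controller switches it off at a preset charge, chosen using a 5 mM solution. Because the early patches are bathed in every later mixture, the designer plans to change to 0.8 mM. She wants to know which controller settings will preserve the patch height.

The charge cutoff cannot be trusted across this change. The controller may reach its target on every pad while leaving almost no gel.

Ferrocenedimethanol carries oxidizing equivalents from the gold to the thiols. Living bacteria probably intercept some of them and return reduced mediator to the pad, where it is counted again. A patch grows at a rate set by the surplus of oxidant delivery over this consumption. Dilution slows delivery, and once the surplus is nearly gone, waiting for more charge achieves little. Neither a modest cell load nor extra voltage is a dependable remedy.

Calibrate the chip in the following order.

1. Make a reference patch with cells at 5 mM and +0.8 V, allowing for the chip's reference electrode. Include about 0.1% fluorescently labeled PEG so that gel without cells is visible.
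2. Program a constant pause between stopping the flow and energizing a pad, because sinking cells change the number captured.
3. Use spare pads to span 0.5–5 mM and 10–120 s, always with cells present.
4. Flush the channel and measure patch height and cell number from confocal stacks.
5. Graph both against Q = ∫I dt for each concentration. For pads with equal charge, also compare Q/(pad area × time), which reflects how quickly oxidant was supplied.
6. Reject concentrations at which height stays flat as charge increases. To check the cause, substitute inert beads of bacterial size. Restored gelation implicates the cells.
7. Choose a concentration comfortably above the failing range, and only then set a duration or charge cutoff for it.

On ITO with 50 mg/mL 4-arm PEG, the boundary lies near 2 mM. At 5 mM, height reaches about 60 µm in a minute, follows roughly the square root of time and rarely exceeds 100 µm. Small gold pads in a channel need their own figures. The recycling by cells has not been measured directly, and dilute runs much beyond two minutes remain untested.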